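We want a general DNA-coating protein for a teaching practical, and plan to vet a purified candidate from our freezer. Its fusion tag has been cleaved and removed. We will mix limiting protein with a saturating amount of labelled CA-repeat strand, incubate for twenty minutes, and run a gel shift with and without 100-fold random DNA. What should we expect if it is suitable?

Most people would ask whether the tag is doing the binding, but yours is gone. I would look at the two kinds of DNA drawing on one small pool of protein. Whenever a supply is fixed, what one user gains another loses, however capable the loser is. Yeast engineers meet this when enzymes anchored together on fat droplets yield less product than the best one anchored alone, probably because surface runs short.

Your protein is the surface, and the DNAs are its tenants. Expect an indiscriminate binder to keep about 1% of its band. Unfortunately, one that favours the repeat tenfold keeps only about 9%, and both lanes may look empty. You could adopt a protein that coats some sequences much better than others.

Losing the shift to that much random DNA does not exclude even strong selectivity. Nor does this gel examine the complementary TG strand, which could be the favoured target. Before accepting the candidate, measure binding to the CA strand, the TG strand, their duplex and matched scrambles separately. By surface plasmon resonance, use equal, low DNA densities and twofold protein steps from 50 to 800 nM, adjusting to bracket each dissociation constant. A suitable candidate should show similar affinities across that panel.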